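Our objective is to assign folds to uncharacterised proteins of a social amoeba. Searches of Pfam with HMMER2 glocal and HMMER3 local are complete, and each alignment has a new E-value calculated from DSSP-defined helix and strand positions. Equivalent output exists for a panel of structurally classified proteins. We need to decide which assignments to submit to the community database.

These records are the product of two reporting processes. HMMER2 glocal emits whole-model alignments, many of them poor, while HMMER3 emits local matches that have survived prefiltering. Their score statistics differ as well. Once rescored, incorrect HMMER3 matches tend to appear the more significant, so one submission criterion would be unevenly strict, and 0.1 would be lax for either.

We will therefore derive two criteria:

1. Panel hits will be labelled incorrect when they fall outside the full set of models for the protein's superfamily.
2. With some superfamilies set aside, each program's incorrect hits will be sorted by rescored E-value.
3. Its limit will be placed where 1% of those hits pass. Tentatively, we expect about 1e-9 for HMMER3 and 1e-6 for HMMER2.
4. Because those expectations may not transfer, the set-aside superfamilies will test sensitivity and error, and high-scoring incorrect hits will be inspected for shared structure.

Each amoeba hit will face the limit of the program that produced it. The submission will give the numbers of incorrect panel hits reported and retained, and explain that 1% refers to that ratio alone.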